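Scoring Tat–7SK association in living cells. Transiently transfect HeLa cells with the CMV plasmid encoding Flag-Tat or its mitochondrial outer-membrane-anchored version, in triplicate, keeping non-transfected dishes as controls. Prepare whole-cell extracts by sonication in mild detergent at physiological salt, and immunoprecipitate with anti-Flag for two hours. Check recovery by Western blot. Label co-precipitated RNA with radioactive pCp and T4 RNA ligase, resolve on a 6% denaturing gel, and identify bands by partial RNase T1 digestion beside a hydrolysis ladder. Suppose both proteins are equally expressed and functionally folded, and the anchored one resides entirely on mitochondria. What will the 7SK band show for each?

In intact cells, ordinary Tat can reach nuclear 7SK, whereas anchored Tat cannot. Sonication removes that separation. The 7SK particle is abundant and readily extracted, nothing has been crosslinked, and folded Tat has two hours in mild buffer to bind it, so complexes can form freely in the tube.

To score association in living cells, crosslink before lysis and purify under denaturing conditions. Mixing Tat-expressing cells with cells carrying a distinguishable 7SK before extraction would test for binding after lysis.

As written, expect a 7SK band at about 330 nucleotides for both proteins, possibly of similar strength, and little or none in non-transfected controls. Neither band establishes association before lysis.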